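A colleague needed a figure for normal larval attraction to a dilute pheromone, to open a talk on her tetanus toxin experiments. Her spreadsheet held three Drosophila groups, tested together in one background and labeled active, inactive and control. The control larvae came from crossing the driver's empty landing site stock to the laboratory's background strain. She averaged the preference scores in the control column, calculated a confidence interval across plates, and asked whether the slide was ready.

The thing to check in such an experiment is which animals stand for normal behavior. Trouble arises when that role goes to larvae expressing inactive toxin. They can be partly impaired even though synaptobrevin remains uncut, so their score can sit between the normal and silenced values and understate attraction.

Her control larvae inherited no toxin gene from either parent. Toxin expression cannot have lowered their score, and they share a background and test sessions with the other groups. Their mean is therefore the appropriate estimate, and her calculation stands.

She should proceed as she intended. Each plate contributes one value, calculated as time on pheromone minus time on the control side, divided by total time. The slide should show the mean of those values, its confidence interval and the number of plates, together with the genotype and dose. She has no reason to adjust the figure upward, describe it as a possible underestimate, or set up another cross for this purpose. The slide is ready.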